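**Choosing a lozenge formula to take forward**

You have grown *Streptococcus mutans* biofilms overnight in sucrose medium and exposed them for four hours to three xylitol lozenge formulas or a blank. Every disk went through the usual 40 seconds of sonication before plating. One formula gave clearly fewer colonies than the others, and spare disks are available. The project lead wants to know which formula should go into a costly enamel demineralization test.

**Possible fault.** The ranking may reflect how well the biofilms broke apart. Xylitol can toughen an established biofilm within four hours, apparently by inducing GbpC, a lectin that binds cells to matrix glucans. Each surviving clump yields one colony, so your apparent winner could be the formula that toughens most.

**Check.** View at least three transmitted-light fields from each sonicated sample. Divide the area of objects larger than a cell pair by total cell area. If this fraction is higher after treatment, hold the decision.

**Remedy.** Sonicate pilot disks from all four groups for 4, 8, 12 and 16 cycles of 10 seconds on and 10 seconds off, keeping them ice-cold. Adopt the shortest routine that disperses the most resistant group, and use it for every group. Confirm that aggregation is similarly low throughout and that the extra cycles do not reduce viability in the blank. Then repeat the plating and choose the formula from the new counts.

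The counting bias is inferred rather than measured, so let your own check settle whether it affected these formulas.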